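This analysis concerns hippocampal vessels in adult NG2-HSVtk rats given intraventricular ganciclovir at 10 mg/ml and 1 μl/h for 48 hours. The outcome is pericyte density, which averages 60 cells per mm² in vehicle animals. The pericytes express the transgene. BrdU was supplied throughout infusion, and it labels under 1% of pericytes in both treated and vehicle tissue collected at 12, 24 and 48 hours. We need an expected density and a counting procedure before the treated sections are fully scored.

Pericyte BrdU labeling stays at its resting level throughout treatment. These cells are therefore not being drawn into division, and the ordinary prediction from their low dividing fraction is appropriate.

That prediction fails when deaths prompt surviving cells to divide while ganciclovir is still present. NG2 glia appear to behave this way, which is why they can almost vanish from the hippocampus after two days on this schedule. Pericytes share the transgene, but cells that stay quiescent should largely be spared.

We will proceed in six steps.

1. Exposure will be reported as concentration × flow × 24, giving 240 μg per day.
2. Expected density will be calculated as control density × (1 − fraction dividing during exposure). Using 1% gives 60 × 0.99, or about 59 cells per mm², which is practically indistinguishable from vehicle.
3. A blinded observer will count nucleated, PDGFRβ-positive, Olig2-negative cells on capillary walls. NG2 alone will not be used because it also stains glia and their debris.
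4. Each rat will contribute one mean per hemisphere. We will report the difference from vehicle with a confidence interval, separately for the infused and opposite sides.
5. Drug-treated wild types will control for effects unrelated to the transgene. Counts of NG2/Olig2 double-positive glia in the transgenic rats will show whether an effective dose reached the tissue.
6. Pericyte coverage and blood-brain barrier leakage will be measured, since glial ablation can inflame the surrounding tissue and a normal cell count does not establish normal vessel function.

Evidence for pericyte sparing is limited, and findings with this model vary among laboratories. We will therefore test the prediction against the completed counts and investigate any clear deficit before describing the vessels as unaffected.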